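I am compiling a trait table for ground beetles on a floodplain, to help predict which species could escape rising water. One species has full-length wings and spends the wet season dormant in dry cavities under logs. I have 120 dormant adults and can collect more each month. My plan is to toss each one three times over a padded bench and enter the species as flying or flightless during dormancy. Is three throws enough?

Tossing is the customary test, but it can make capable fliers look flightless. Dormant beetles may simply not react, however often you throw them. Since yours choose dry shelters, try making them want to leave a wet spot that they cannot walk away from.

Center an earthen tile in a plastic tray and fill the tray until half the tile is under water. You want a wet platform with an unbroken moat between it and the walls.

Start with a pilot on some of your dormant adults, tossing one set and placing another on the platform. A flight from either set shows ability. Do not skip this, because the technique is known only from qualitative work on a tropical darkling beetle. Many floodplain ground beetles swim well, and if yours cross the moat or seem untroubled by wet feet, you will need a different stimulus. Also note when each takeoff happens. Nobody has established how long to watch, so allow a good margin beyond your slowest beetle.

For the main test, take about 20 at random, put them on the platform and let them choose whether to go. Use the same time limit, water level and hour on every occasion. Neighbors can trigger each other, so test individually if your statistics assume independence. Write down how many fly out of the total, how many stay and, separately, how many go into the water. Continue with monthly collections until dormancy has ended and the beetles are active.

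If any dormant adults fly, enter "capable of takeoff during dormancy." That does not mean they could cross a whole flood, and the count may miss some able fliers.

If none do, enter "no flight observed." Then verify the setup on active adults once they are available, and try something else they might flee. Certain beetles do break down their flight muscles in diapause, but you would need dissections to say so of yours.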